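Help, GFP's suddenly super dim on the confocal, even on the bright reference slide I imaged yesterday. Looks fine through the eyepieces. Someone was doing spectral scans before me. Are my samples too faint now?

Your samples are almost certainly fine. A dim reference slide that looks normal through the eyepieces points to the confocal settings, most likely a narrow detection window left over from the spectral scans.

Open yesterday's image, use Reuse or Apply Settings, and image the reference slide again. Check that you're in normal channel mode, exciting at 488 nm and collecting about 500 to 550 nm on your usual detector.

If it's still dim, compare the live settings with yesterday's metadata, since not everything reloads. First check that the main beam splitter suits 488 nm, as spectral users sometimes choose an 80/20 mirror. Then confirm that the pinhole is about 1 Airy unit and that gain and laser power match. If you have an argon laser, make sure it's warmed up and out of standby.

If everything matches, try another laser line on a suitable slide. If only 488 nm is weak, suspect that laser. If all lines are weak, check that the port selector is fully in the scan position, then restart following the facility's procedure. Failing that, send the manager both reference images and ask for a laser power and pinhole alignment check.

Avoid turning up the laser to compensate, since you could bleach your samples. Once the signal is back, save the configuration under your own name.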